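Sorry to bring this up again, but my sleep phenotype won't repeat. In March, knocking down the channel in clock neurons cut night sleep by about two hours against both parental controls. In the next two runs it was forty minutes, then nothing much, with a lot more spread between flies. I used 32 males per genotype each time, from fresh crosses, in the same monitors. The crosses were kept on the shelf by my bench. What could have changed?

My first suspect is the shelf. Room temperature drifts with the season and the heating or air conditioning, and Gal4-driven knockdown generally weakens when flies are raised cooler. Partial knockdown would explain both the shrinking effect and the extra spread. The shelf also gets irregular light, so flies may be entering the monitors poorly entrained, which matters especially when you're manipulating clock neurons.

Look at your existing data first. If the knockdowns drifted up toward steady controls, suspect weaker knockdown. If the controls lost sleep or every genotype became noisier, suspect rearing or recording conditions. Scattered activity peaks that tighten over the first few days point to entrainment. Also check that dead or dying flies were excluded, since they score as excellent sleepers.

For the next run, raise all crosses in a 25°C incubator on a 12:12 light cycle, with matched parent numbers and one food batch. Load males aged three to five days, mix genotypes across monitors, discard the first day or two, and analyze at least three days. Match their housing beforehand too, since social experience changes sleep. Raise a parallel set on the shelf, with a temperature logger in each place, and record both sets together. If only the incubator flies show the phenotype, you have your answer.

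If neither does, check the stocks, because fresh crosses won't fix a contaminated parent line. Cross the driver to UAS-GFP, confirm the hairpin by PCR, and go back to a backup or reordered stock if either fails. If both are fine, strengthen the knockdown by rearing at 27 to 29°C while still recording at 25°C, or add UAS-Dicer-2 for a long hairpin.

It's also possible that March overestimated a smaller real effect, so treat each run as a replicate and report them all. Three controlled runs and a second hairpin should settle its size. And there's no need to apologize, as sleep is notoriously sensitive to these things.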